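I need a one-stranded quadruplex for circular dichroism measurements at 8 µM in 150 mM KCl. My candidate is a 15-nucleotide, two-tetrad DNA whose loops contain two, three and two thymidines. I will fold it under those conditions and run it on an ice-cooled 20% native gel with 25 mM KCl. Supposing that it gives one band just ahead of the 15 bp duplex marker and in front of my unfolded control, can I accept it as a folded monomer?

You can. With loops of two, three and two thymidines, this DNA forms a clockwise chair, which outruns its unfolded strand and travels just ahead of 15 bp on this gel. The band you describe is exactly what that monomer gives.

I would ask for more if the band were level with the unfolded control or slightly behind it. The similar-sounding DNA with loops of three, two and three thymidines runs back there among multimers, even though it is mostly monomeric when dilute, and it takes solution measurements to establish its strand number. Your band would be on the fast side of the control, where the ordinary interpretation holds, so you have no need to book NMR time.

Keep the gel cold, put the ladder and the unfolded control next to your sample, and save an image showing their order. Write down the folding concentrations with the result. Then enter the DNA as a folded monomer and collect your circular dichroism spectra from the same preparation.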